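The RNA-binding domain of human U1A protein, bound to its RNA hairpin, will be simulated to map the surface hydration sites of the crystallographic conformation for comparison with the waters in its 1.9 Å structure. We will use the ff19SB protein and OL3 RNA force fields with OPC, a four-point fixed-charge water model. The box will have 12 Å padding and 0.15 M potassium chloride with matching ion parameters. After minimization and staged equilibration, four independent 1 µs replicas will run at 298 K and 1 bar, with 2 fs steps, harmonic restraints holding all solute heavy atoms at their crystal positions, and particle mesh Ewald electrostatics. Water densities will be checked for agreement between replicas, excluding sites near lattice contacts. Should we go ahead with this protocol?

What comes out of these runs is a set of water positions, averaged into a density whose peaks will be compared with crystallographic waters. The restraints catch my attention first, because they suppress side-chain motion, RNA flexibility and any rearrangement of the interface. That would undermine a study of binding or solution dynamics, but the stated target is hydration of the crystallographic conformation. Holding the heavy atoms there preserves exactly that surface and keeps solute motion from smearing the peaks.

Next I wonder whether water can sample adequately around a restrained solute. Most surface waters exchange within picoseconds to about a nanosecond, so each microsecond gives roughly a thousand or more turnovers per site. A sealed cavity could remain stuck in its starting state, but the aim is surface mapping. Slow exchange in a groove, or a lingering potassium ion, would tend to appear as disagreement among the four independent replicas, which is already being checked.

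The physical model also suits the question. OPC reproduces bulk water well and pairs appropriately with ff19SB and OL3, and the ions have matching parameters. Fixed charges may shift occupancies near phosphates, but peak positions depend largely on shape and hydrogen-bond geometry. Padding of 12 Å leaves about 24 Å between periodic copies, around three screening lengths at this salt concentration and enough to separate their hydration layers. The restrained complex cannot rotate or unfold towards its images.

Finally, crystal waters are an imperfect reference, since neighbouring molecules create sites that an isolated complex lacks. Excluding lattice contacts addresses that directly. At 1.9 Å, well-ordered waters are generally located reliably, while diffuse ones go unmodelled, so some extra simulated peaks would be an ordinary feature of the comparison.

Yes, go ahead with the protocol as planned. I am fairly confident that it will give a reproducible map of surface hydration for the crystal conformation, suitable for comparison with the deposited waters.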